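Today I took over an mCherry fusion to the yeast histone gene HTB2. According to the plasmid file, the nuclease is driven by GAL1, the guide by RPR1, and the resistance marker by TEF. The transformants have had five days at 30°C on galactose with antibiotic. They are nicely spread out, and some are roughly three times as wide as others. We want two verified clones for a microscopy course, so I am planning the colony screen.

I should pick well-isolated colonies as I normally would, with no preference for the small ones. The spread of sizes did make me check the map. When nuclease and guide each have their own GAL1 promoter, those copies can recombine, and the resulting large colonies tend to be unedited. On such a plate I would skip the big ones even for a harmless tag.

Here the guide runs from RPR1, so GAL1 occurs once and has no second copy on the plasmid to recombine with. Uneven colonies also occur with single-GAL1 vectors, and size has not been found to predict editing there. The variation alone gives me no reason to throw out good growers.

I will restreak twelve easy-to-reach colonies and amplify across the insertion with primers outside the homology arms. Those giving a clean product of the tagged length will go for sequencing. Then I will let two confirmed clones lose the plasmid, compare their growth with the parent, and freeze them for the course.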